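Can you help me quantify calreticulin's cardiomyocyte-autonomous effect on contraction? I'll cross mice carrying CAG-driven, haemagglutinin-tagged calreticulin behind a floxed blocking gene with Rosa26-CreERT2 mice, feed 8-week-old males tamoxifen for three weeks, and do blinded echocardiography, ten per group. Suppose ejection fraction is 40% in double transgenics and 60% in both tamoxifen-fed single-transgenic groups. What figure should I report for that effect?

The observed difference is 20 percentage points, and assigning it to cardiomyocytes depends on where the transgene is switched on. Read-through of the blocking gene should be slight, and it is shared by the calreticulin-only controls, whose ejection fraction is normal. The Cre-only group similarly makes tamoxifen or Cre toxicity an unlikely explanation for so large a fall.

Expression outside cardiomyocytes is a much larger problem, because it is built into the cross. Rosa26-CreERT2 and CAG are both broadly active, so three weeks of tamoxifen should induce calreticulin in a substantial fraction of cells across many organs. The heart is only about 0.5% of body mass, and cardiomyocytes make up roughly a third of its cells. Endothelium, fibroblasts, vascular smooth muscle, kidney and immune cells will also express the transgene. Changes in vascular tone alter ejection fraction within minutes, while fluid balance, inflammation and systemic illness act over days, all well within the feeding period. These routes could account for a little or most of the fall. A direct effect on cardiomyocyte calcium handling is plausible, but neither control separates it from them.

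No cardiomyocyte-autonomous figure can be reported from this design. The defensible result is that widespread induction of calreticulin in adult males lowers ejection fraction by 20 percentage points, from 60% to 40%. Estimating the autonomous effect requires a cardiomyocyte-restricted driver such as Myh6-MerCreMer, with tamoxifen-treated Cre-only controls, a recovery interval for that driver's transient cardiac toxicity, and haemagglutinin staining to confirm restricted expression.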